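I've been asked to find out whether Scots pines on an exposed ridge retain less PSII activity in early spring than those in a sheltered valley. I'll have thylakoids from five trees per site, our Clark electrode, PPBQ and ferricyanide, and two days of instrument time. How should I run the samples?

I'll be inferring an inflow from a level, which works only if there is no drain. With a drain, a low level could mean less coming in or more going out, and I can't assume that two groups drain equally.

Lit pine thylakoids do drain oxygen, acceptors or not, and they do so more in early spring than in summer. In air I'd probably get falling traces from both sites. If the ridge trees have stronger uptake, which I don't know, I'd mistake that for extra PSII damage.

So I'll starve the uptake of oxygen. For each run, I'll bubble nitrogen to zero, add thylakoids in the dark, and bubble to zero again, allowing about 8–10 seconds. Then I'll stop the gas, seal without bubbles and give 60 seconds of light straight away. I'll fit the early slope, since new oxygen can restart uptake. Matched aliquots in air should read lower, which will be my check.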